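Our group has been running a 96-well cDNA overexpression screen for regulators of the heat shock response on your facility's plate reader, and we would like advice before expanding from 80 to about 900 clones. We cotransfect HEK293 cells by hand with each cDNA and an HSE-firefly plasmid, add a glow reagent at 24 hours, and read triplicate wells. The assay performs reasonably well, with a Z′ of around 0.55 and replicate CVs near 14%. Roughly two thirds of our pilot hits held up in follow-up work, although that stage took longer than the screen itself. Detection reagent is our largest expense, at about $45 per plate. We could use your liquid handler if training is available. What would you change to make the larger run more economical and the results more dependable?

The most valuable change is to add an internal control and an early counterscreen, since follow-up is your bottleneck. Firefly alone cannot distinguish HSF1 regulation from changes in transfection, viability or luciferase folding, a particular concern with chaperone cDNAs.

1. Cotransfect a constitutive fluorescent protein at about 10% of total DNA and read it before adding glow reagent. This needs no substrate, but use phenol red-free medium and check the signal over background. Renilla is the more sensitive, costlier fallback. Inspect both channels as well as the ratio.
2. Reduce reagent use. At 80 clones per plate, triplicates need about 36 plates, or $1,620. Removing medium so that you can halve the reagent, or using white half-area plates, should save about $800. Moving to 384 wells is mainly worthwhile if more screens will follow.
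3. Request liquid handler training for DNA and transfection mix dispensing, and normalise the DNA concentrations first.
4. Replace adjacent triplicates with two independent transfections on different days. This tests reproducibility better and, with half volumes, brings you to 24 plates and about $540.
5. Distribute controls across every plate, including eight empty vector wells, four with active HSF1 and four with dominant-negative HSF1. Score against each plate's median using robust z-scores, or against empty vector if the library is rich in likely regulators.
6. Retest hits from fresh, sequence-verified DNA against HSE, mutant HSE and constitutive firefly reporters. Take only HSE-specific hits on to HSPA1A and DNAJB1 qPCR.

If you want repressors and currently screen unstressed cells, add a heat-shocked arm, because basal signal leaves little room to fall. Start with 42°C for an hour and six hours of recovery, allowing for twice the plates.

Before scaling up, rerun the 80 pilot clones in the final format. Proceed if Z′ stays around 0.5 or better and your confirmed hits return, and see whether the new controls reject the earlier false positives.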